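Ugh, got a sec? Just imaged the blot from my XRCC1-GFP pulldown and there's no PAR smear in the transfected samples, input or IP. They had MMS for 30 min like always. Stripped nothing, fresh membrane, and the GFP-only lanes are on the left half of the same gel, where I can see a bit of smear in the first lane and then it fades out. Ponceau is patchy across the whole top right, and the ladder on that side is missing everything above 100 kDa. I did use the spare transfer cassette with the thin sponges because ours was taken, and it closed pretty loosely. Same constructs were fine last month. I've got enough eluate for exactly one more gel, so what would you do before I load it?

I'd fix the transfer and test it before touching that eluate. The loose cassette almost certainly gave poor contact between gel and membrane. Patchy Ponceau and missing ladder bands can't come from your cells, and that upper region is where most of the PAR smear runs. This blot says nothing about your pulldown yet.

Here's what I'd do first:

- Get your usual cassette back, or add fresh sponges or extra filter paper until it closes with firm, even pressure. Assemble it wet and roll out the bubbles.
- If you still have the gel, Coomassie stain it. Protein left in the top right would support failed transfer.
- Run a rehearsal with leftover inputs, ladder on both sides and last month's positive lysate if you have any. Keep the eluate frozen meanwhile.
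- Use your usual transfer settings, since they worked before. If large proteins still lag, try 30 V overnight in the cold with 10% methanol and about 0.02% SDS.

Look for even Ponceau staining and complete ladders, then probe the rehearsal for PAR. If the inputs show their smear, load the eluate in the middle lanes with its GFP-only control right beside it. Check Ponceau before blocking, and don't cut off the top of the membrane. Probe PAR first, then GFP, or use two colours, so that one gel also confirms bait recovery.

If the transfer is even and the old positive works but the new inputs are blank, hold the eluate. I'd then suspect the MMS or PAR loss during lysis, and repeat with fresh MMS and PARG inhibitor in the lysis buffer. If the old positive is blank too, make up fresh antibody and detection reagent.

Should you have no input left, any lysate from cells given 1 mM peroxide for 10 minutes will do for the rehearsal. And mark the spare cassette so that it doesn't catch the next person.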